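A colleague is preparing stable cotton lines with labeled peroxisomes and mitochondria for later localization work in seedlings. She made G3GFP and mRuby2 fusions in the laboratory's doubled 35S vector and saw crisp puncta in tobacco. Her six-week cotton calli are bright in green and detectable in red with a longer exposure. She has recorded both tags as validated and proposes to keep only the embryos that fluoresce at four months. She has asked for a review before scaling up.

Rebuild the green markers with sfGFP or Clover and the red ones with mCherry, and withhold approval until they have been seen in differentiated tissue. G3GFP is bright in cotton callus but pale in somatic embryos, where the other two greens remain strong. The already weak mRuby2 becomes barely detectable. Her screen could therefore throw away good lines. Changing promoters would be the wrong first response, since doubled 35S can drive strong fluorescence in four-month embryos. Although tdTomato is the best red for simple screening, its double size makes it less attractive for these fusions.

The revised work should proceed as follows.

1. Check each new construct in tobacco, counting this only as proof of function.
2. Take any unproven tag through regeneration next to a dependable tag of that color, in the same vector with the same promoter. Grow empty-vector material too.
3. Record several independent lines at the callus stage, at matched embryo stages and in regenerated organs. Lock the acquisition settings for each color.
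4. Remove the empty-vector background and follow the ratio of candidate to reference. A consistent fall after differentiation suggests the variant, whereas loss of both signals calls for examining the promoter or tissue.
5. Run PCR and a western blot before writing off dim lines. Prefer young leaves for green imaging, because older ones may look faint despite containing more protein.
6. Establish that the offspring inherit fluorescence together with the transgene.

The advice on variants gives a direction only. It derives from one cultivar and may include insertion effects, which makes her own comparison worthwhile.

Once an mCherry marker line passes, she can infiltrate its cotyledons with a green-tagged target and isolate protoplasts two to three days later. This should give considerably more two-color cells than delivering both constructs together, though they will still be a minority.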